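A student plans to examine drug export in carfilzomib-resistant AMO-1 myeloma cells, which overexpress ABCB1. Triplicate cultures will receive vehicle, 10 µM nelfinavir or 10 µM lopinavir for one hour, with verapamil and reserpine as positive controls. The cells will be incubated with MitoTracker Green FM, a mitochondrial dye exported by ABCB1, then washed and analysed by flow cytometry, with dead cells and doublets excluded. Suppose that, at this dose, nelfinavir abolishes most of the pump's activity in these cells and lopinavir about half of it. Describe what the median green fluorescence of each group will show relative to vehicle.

Your vehicle cells should be dim, because abundant ABCB1 removes the dye before much of it reaches the mitochondria. Inhibiting the pump lets more accumulate, and since MitoTracker Green is well retained once bound, that difference should survive washing. Keep the inhibitors present during loading and read the samples promptly.

You could reasonably ask whether the drugs change mitochondrial staining itself, since these protease inhibitors can stress cells. To account for the result, though, they would have to alter mitochondrial content or dye binding about as much as blocking a heavily expressed pump alters dye supply, which is often severalfold. Mitochondrial mass will barely change in an hour or so, and this dye is relatively insensitive to membrane potential. Any depolarisation would tend to reduce staining, and you are excluding dead cells. I would expect this to be a minor effect, which you could confirm in parental AMO-1 cells with little ABCB1.

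The other consideration is that fluorescence need not be proportional to inhibition. In a simple balance between entry and export, halving the activity of a dominant pump at most roughly doubles intracellular dye, whereas removing most of it can give a much larger rise. Lopinavir may therefore sit closer to vehicle than to nelfinavir on a linear scale, but the order will hold.

You should see the lowest median green fluorescence with vehicle, a clear but moderate increase with lopinavir, roughly up to twofold, and a larger increase with nelfinavir, plausibly severalfold. Verapamil and reserpine should also raise fluorescence strongly, with nelfinavir approaching or matching them if they are used at fully inhibitory doses. Brighter cells here mean less export by ABCB1.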